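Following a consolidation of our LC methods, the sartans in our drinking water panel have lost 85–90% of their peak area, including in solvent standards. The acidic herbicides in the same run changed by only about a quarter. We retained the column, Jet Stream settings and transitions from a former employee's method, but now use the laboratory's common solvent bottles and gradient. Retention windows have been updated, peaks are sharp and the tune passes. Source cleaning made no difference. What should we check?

Check the mobile phase additive first. My best bet is that the old method used ammonium fluoride and the common bottles contain formic acid. On a Jet Stream source, most sartans can give about ten times more protonated ion signal with fluoride, while acidic herbicides in negative mode change only modestly. That fits your selective loss, solvent standards and passing tune. Look at the former employee's preparation records, since the solvent names in the acquisition file may be incomplete.

The quickest test is to inject one standard using the new gradient, first with the common solvents and then with the old recipe freshly made, flushing and equilibrating thoroughly between them. Use about 5 to 10 ng/mL so saturation doesn't hide the gain, and widen the windows because retention will shift. If the area returns, the bottles are responsible. If it doesn't, restore the old gradient too.

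I'd consider the causes in this order:

- The additive or pH changed. If it was fluoride, restore it, using 1 mM in the aqueous phase if the recipe is lost. Replacing dilute acetic acid with 0.1% formic acid, or increasing buffer strength, can also cost a lot of signal if you measure the sartans as negative ions.
- The organic solvent or composition at elution changed. Swapping methanol and acetonitrile can alter response considerably. Restore the original, or reoptimize sheath gas temperature and nozzle and capillary voltages for the new conditions.
- The shared solvents introduced sodium or a suppressing contaminant. Run a full scan of a strong standard, looking for adducts or intense background where the sartans elute. Making the common recipe fresh in clean bottles should cure this.

If you do return to fluoride, give it a dedicated plastic bottle and channel, never acidify it because that forms HF, and keep its waste away from acids. Check column compatibility and flush it out after each batch.

If the common bottles have to stay, compare both polarities. Sartans usually respond best as protonated ions, so you can run them positive and keep the herbicides negative, but don't expect formic acid to match fluoride. Recover any remaining shortfall with a larger aqueous injection or SPE. Either way, reverify your reporting limits and review any sartan nondetects reported since the change.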